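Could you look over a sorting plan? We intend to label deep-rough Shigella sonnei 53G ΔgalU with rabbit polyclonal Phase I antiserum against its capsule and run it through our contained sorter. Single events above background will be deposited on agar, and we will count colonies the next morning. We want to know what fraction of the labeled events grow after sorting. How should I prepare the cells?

Stain them live, as you normally would for a sort. Your result is a colony count, so the cells have to reach the agar able to divide.

Live staining causes trouble in this strain when the question is whether capsule is present. Unfixed cells label dimly and unevenly, and an analytical assay calls for a night in 0.5% formalin before washing. That treatment would kill the cells you need to recover, however much it brightened them.

Harvest a fresh culture, wash gently in sterile PBS, and incubate with the antiserum for an hour at 4°C. Wash in PBS with 1% BSA, add fluorescent secondary for an hour on ice, and wash once more. Use preservative-free reagents and leave out any post-fixation. Set your gate against a secondary-only tube, allowing extra sorting time in case few events clear it.

Events below the gate may still have capsule, but they don't enter your calculation. Sort the live, labeled cells and report colonies divided by events deposited.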